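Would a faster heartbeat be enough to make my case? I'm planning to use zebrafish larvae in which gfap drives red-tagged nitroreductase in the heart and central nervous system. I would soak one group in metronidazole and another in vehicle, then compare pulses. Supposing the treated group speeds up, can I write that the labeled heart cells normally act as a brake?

You would be crediting the heart with an effect that could come from killing central glia. In these larvae, caudal vein injection ablates the cardiac cells and leaves retinal signal intact, though the retinal evidence is just limited imaging of possibly preselected fish.

Inject 10 mM metronidazole, kept dark, at 3 to 5 days. Check every larva against DMSO-injected controls, keeping those with reduced heart fluorescence and unchanged retinas. Laser the same cells in other larvae on day 5, using gfap-negative heart sites for controls. Expect both ablations to raise day 6 rates, and base your claim on that agreement.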